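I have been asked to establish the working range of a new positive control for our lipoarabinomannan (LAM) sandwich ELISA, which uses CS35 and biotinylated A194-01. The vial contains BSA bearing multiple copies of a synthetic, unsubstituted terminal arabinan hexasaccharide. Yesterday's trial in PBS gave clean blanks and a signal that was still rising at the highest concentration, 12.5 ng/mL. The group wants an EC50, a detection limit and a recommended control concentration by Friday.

Does this antigen need any preparation? With LAM purified from cultures, I would consider mild base first. Many of its arabinan ends bear succinate or other esters that probably block these antibodies, and removing them can bring saturation down to around a tenth of the concentration. The accompanying loss of anchor lipids hurts adsorption to plastic but has no net cost when an antibody does the capturing.

This vial, though, holds synthetic, unsubstituted glycan. Its termini have no esters to remove, so alkali would uncover nothing and might damage the carrier protein. I will use it as supplied. Yesterday's series most likely just stopped too low, and an ordinary, wider titration is the right response.

1. I will coat the wells with CS35 at 10 µg/mL, wash, and block with 1% BSA.
2. I will prepare sixteen twofold dilutions in PBS, starting at 1 µg/mL as a first guess. They will go on in triplicate, alongside buffer blanks and unconjugated BSA.
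3. After 90 minutes at room temperature, I will wash and add biotinylated A194-01 at 250 ng/mL.
4. I will follow with streptavidin-HRP and substrate, using our normal washes and timings, then stop the reaction and read the plate.
5. I will fit a four-parameter logistic curve to obtain the EC50. If either end has not flattened, I will widen the range and repeat.
6. I will convert the blank mean plus three standard deviations into a concentration and report that as the detection limit.
7. I will choose a control concentration near the middle of the curve and confirm it with fresh dilutions on another day.

My report will give concentrations as mass of conjugate, since its epitope density need not match that of LAM.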